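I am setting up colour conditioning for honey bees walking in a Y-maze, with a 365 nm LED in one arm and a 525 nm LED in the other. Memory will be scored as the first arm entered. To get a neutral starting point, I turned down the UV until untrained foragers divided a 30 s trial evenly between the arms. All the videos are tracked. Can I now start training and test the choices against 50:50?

Score first entries in those videos before you train. Time in an arm is roughly the fraction entering multiplied by their mean stay. UV tends to hold bees longer, so equalising time probably dimmed it until fewer went in. Expect only about a third to pick UV first, which could make untrained bees look as though they had learned green.

1. Offer the pair at several intensity ratios, keeping the 30 s trial.
2. Fit the fraction entering UV first against log ratio, and take the ratio giving 0.5.
3. Confirm with fresh bees, requiring the confidence interval to lie within a preset margin. This check matters because matching on first entry is untested.
4. Plot the fraction in each arm every second. Expect surplus time in UV at the new setting.

If you also need time balanced, change the colours or compare trained bees with measured control choices and time courses. Give controls the same light exposure as trained bees, since exposure alone can lower preference for a colour.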